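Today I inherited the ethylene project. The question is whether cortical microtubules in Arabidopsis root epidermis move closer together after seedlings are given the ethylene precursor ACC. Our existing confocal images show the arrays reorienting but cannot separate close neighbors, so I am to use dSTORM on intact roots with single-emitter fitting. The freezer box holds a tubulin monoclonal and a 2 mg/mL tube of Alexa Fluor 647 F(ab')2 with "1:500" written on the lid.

That lid works out to 4 µg/mL, which presumably suited the confocal. I need to think about what a single camera frame will contain. The wall keeps me from using true TIRF, so I will excite a thick slice of dye and autofluorescent tissue. A fraction of the dye is always emitting, so well-coated bundles will produce spots on top of one another. I could record all day and reconstruct nothing.

The decision that counts is the secondary concentration. I will begin at 1:50,000, or 0.04 µg/mL, and expect to settle between there and 0.1 µg/mL. The evidence is thin and other labs' outcomes vary, so I will test that expectation on spare seedlings.

First I will fix, lightly digest the walls, and give the roots 20 minutes in sodium borohydride at 1 mg/mL. Every batch will get primary at 1 µg/mL. The secondary will go on at 0.02, 0.04, 0.1 or 0.4 µg/mL for three hours at 37°C, before I wash and postfix.

At the microscope I will back off to just under the critical angle and acquire 20,000-30,000 frames near 20 Hz. I want blinks of two to three frames, and beads in view to correct drift.

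Next I will score each batch with σ² = (s² + a²/12)/N + 8πs⁴b²/(a²N²). I need the point spread function's standard deviation for s, pixel size for a, photons per event for N, and background noise in photons per pixel for b. Excess dye shows up in b, so that term stays.

I will adopt the most precise condition in which I can still follow filaments without gaps. If it is foggy, I go lower. If tracks are fragmented, I go higher and inspect my fixation.

Finally, I will overlay about 30 isolated, point-like clusters and check their full width at half maximum against 2.35σ. Once those agree and lone microtubules measure 50-60 nm across, I can stain the ACC roots.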